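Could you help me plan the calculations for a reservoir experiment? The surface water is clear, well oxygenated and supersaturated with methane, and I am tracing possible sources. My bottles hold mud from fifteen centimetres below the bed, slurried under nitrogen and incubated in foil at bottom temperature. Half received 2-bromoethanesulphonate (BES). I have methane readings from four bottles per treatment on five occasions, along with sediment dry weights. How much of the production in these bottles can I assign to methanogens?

You can use the ordinary difference between control and BES rates. That calculation becomes unreliable in oxygenated, illuminated water, where BES can stimulate other methane production, possibly by photosynthetic bacteria, and so mask inhibition. Your bottles contain buried mud held without oxygen or light, so that concern does not carry over.

1. Convert each reading to total methane per bottle, counting headspace and dissolved gas and allowing for gas withdrawn during sampling.

2. Fit a slope for each bottle over the linear period, and divide by its sediment dry weight.

3. Subtract the mean BES slope from the mean control slope. Calculate a confidence interval using bottles as the replicates.

4. Report the difference as BES-sensitive methanogenesis. Dividing it by the control rate gives its share of production.

The usual qualification is that incomplete inhibition makes this an underestimate. If the treated slurries keep producing appreciable methane, check the dose and mixing. If their production nearly stops, you can assign essentially all of the control rate to methanogens.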